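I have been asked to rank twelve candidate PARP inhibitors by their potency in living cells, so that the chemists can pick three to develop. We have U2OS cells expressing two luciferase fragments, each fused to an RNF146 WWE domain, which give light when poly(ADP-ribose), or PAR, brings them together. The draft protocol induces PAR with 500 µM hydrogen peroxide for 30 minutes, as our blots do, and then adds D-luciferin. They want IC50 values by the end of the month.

Every IC50 will rest on the gap between stimulated and unstimulated wells, and 500 µM could erase that gap. This reporter brightens between roughly 12.5 and 50 µM peroxide, then dims even while PAR persists. I could end up fitting curves to noise.

So the stimulus comes first. I will seed 10,000 cells per well a day ahead, eight wells per condition, and try twofold steps from about 3 to 200 µM. After 30 minutes, I will switch to medium with 150 µg/mL D-luciferin and read four minutes later. I want a dose where light is still climbing, probably 25 µM. The ceiling is known from only one cell line, so my own curve decides.

I also need to know whether a candidate merely dims luciferase. A matched line with the nonbinding R163A WWE mutation on the N-terminal fragment will get every treatment. For each line, I will divide mean treated light by mean vehicle light. If a compound lowers both, I cannot credit it with PARP inhibition. Ranking starts once a known PARP inhibitor lowers the sensor signal and blocking PARG, which degrades PAR, raises it.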